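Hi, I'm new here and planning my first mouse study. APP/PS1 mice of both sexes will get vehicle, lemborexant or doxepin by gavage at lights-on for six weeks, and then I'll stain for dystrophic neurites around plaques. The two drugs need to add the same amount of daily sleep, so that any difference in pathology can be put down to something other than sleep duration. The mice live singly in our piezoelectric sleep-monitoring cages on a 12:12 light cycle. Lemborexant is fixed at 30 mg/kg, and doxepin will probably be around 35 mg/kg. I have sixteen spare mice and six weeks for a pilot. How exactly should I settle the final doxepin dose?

We could adjust doxepin until the cages report equal sleep, so we should consider what else would produce equal readings. Piezoelectric systems infer sleep from stillness and regular breathing. That works well in untreated mice, but doxepin at around 35 mg/kg has antihistamine, anticholinergic and adrenergic effects, and a sedated mouse lying awake could be scored as asleep. Lemborexant acts through orexin receptors, so we cannot assume the errors cancel. We might then match the readings while leaving real sleep unequal, which would undermine the central comparison. More piezo recordings would repeat that bias, and video also depends on immobility. EEG with EMG can separate the states.

We could also get a false match by looking only at the hours after gavage, because extra daytime sleep may be repaid at night. Full 24-hour totals deal with that. Tolerance could separate drugs that match on the first day, so our final comparison should follow repeated dosing. Gavage stress and single housing worry us less, since all groups share them.

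Sixteen mice and six weeks are enough for a useful match. We can allow two weeks for implantation, recovery and vehicle baselines, two for a crossover with three days between doses, and two for daily treatment, balancing the sexes throughout. Implanting only the spare mice also keeps surgical injury out of the brains we will stain.

Let's set the dose by EEG/EMG in all sixteen spares. Cross over vehicle, lemborexant and doxepin at 25, 35 and 45 mg/kg at lights-on, and interpolate the dose matching added 24-hour sleep. Then give that dose or lemborexant daily for two weeks, eight mice each, adjusting along the curve for any final gap. Piezo misclassification is only a risk, but too plausible to rest this study on.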